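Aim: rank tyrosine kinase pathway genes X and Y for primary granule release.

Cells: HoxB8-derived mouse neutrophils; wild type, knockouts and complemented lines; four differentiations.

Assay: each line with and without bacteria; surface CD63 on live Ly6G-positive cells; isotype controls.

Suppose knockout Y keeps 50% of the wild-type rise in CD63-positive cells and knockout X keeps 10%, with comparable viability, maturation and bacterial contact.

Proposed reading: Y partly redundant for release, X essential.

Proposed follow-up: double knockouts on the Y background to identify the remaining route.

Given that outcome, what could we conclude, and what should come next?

A rise in CD63-positive cells that halves without Y and nearly disappears without X could have several dull explanations, and you have covered most of them. Live gating and comparable viability argue against dying cells exposing internal CD63. Matched maturation and bacterial contact make a developmental defect or weaker exposure unlikely, isotypes address nonspecific staining, and complementation, assuming it rescues, ties each defect to its gene.

What else would give exactly 50% and 10%? Those numbers count cells crossing a gate, whereas your reading concerns how much they release. If wild-type responders sit only a little above the gate, a moderate reduction per cell could push nearly all X knockouts below it, making X look essential despite substantial secretion. If responders sit far above it, Y knockouts could lose most of their secretion while half still count as positive. You would then be making double knockouts to find a route that contributes very little.

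Had Y shown no defect at all, the same ambiguity would apply, since a cell fusing a few granules and one fusing many can both score positive. Four differentiations would establish that the percentages are reproducible without resolving this. Fluorescence intensity would help, although it still reports membrane delivery rather than discharged contents.

So you could conclude that both genes contribute to bacterially induced CD63 exposure, with X loss having the larger effect. Essential is too strong, and a residual response without Y does not by itself show that another gene substitutes for it. Y might simply amplify a single pathway running through X.

Before building new lines, I would measure myeloperoxidase released into the supernatant as a fraction of total cellular content, using your existing panel with and without bacteria. If Y knockouts retain substantial induced release while X knockouts approach baseline, proceed with the double knockouts, comparing each with its corresponding singles. If both approach baseline, drop that search and treat both genes as largely required. If both retain substantial release, rank them on those values and choose the background accordingly.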